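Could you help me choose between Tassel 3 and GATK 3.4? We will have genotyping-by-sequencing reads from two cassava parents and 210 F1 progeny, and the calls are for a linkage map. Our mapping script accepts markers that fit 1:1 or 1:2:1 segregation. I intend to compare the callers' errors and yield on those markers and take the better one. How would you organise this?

Your comparison is the right one for this map. Caller choice needs a wider check when sites with very few heterozygotes can reach the final result. At those sites, which are inferred to be monomorphic, Tassel 3 can produce around 30 times more spurious SNPs than GATK, even with a genotype quality (GQ) cutoff of 99 against 20. Your script admits only 1:1 and 1:2:1 markers, where about half the progeny are heterozygous, so those sites never enter the map.

Here is how I would proceed.

1. Give both pipelines the same reads and reference. Take out any plants unrelated to the family, along with repeats and sites fixed for the non-reference allele.
2. Filter each output at several GQ cutoffs. At each one, retain sites called in at least about 80% of individuals.
3. Apply your segregation filter, with identical settings for both callers.
4. Split the surviving markers by minor allele frequency. Treat those at or below 0.37 as AA×Aa, and those above it as Aa×Aa.
5. At AA×Aa markers, count minor-allele homozygotes, which that cross cannot produce. At Aa×Aa markers, count parents called homozygous.
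6. Record yield as the number of genotype calls in the two groups together. Plot each error count against yield, and compare the callers where their yields are equal. Using the same GQ number for both would be unfair, because their scales differ.

These counts leave out wrong calls that still obey Mendelian rules, so report them as Mendelian errors. Expect the two callers to be similarly accurate on these markers.

Take whichever gives fewer errors at the yield your map needs. If they are close, use the one your group finds easier to run, and build the map.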